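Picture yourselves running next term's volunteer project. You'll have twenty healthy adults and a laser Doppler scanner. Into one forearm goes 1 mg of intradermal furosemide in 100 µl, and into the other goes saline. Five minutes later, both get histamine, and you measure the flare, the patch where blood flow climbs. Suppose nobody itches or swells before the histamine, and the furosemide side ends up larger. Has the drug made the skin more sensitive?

You can't tell yet. Put saline into healthy human forearm skin and you get a few square centimetres of flare. Include that milligram of furosemide and you get about double, with no itch and no lump to warn you. The histamine flare then comes out bigger by roughly that head start.

Now, not every lab gets the same result, so find out what happens in yours. Bring in a few people and leave the histamine in the fridge. Scan both arms, inject drug and saline, and rescan every minute for ten minutes. Your cutoff is each site's baseline mean plus two standard deviations. Measure the connected patch above it, and subtract saline from drug, person by person.

If the patches match, and nothing itches or swells, carry on as planned. If they don't, start by trying all four combinations, drug or saline, with or without histamine, plus a pH-matched vehicle. Areas needn't add neatly, so equal gaps won't disprove sensitisation. Argue for it only if histamine clearly widens the gap between drug and saline.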